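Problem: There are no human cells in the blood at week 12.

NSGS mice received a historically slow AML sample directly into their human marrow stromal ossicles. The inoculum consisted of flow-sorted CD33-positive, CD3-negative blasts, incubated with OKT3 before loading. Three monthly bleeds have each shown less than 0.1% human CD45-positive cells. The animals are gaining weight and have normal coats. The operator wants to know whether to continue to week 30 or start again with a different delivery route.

Keep the cohort running, and judge engraftment from the ossicles at harvest. Weak grafts live mainly there, so negative blood at week 12 does not establish failure.

Delivery route becomes a concern when unsorted, poorly engrafting AML is placed in an ossicle or bone with brief OKT3 exposure as its only T-cell control. Surviving T cells can then cause graft-versus-host disease before leukemia appears, which makes intravenous injection preferable. This inoculum was sorted for CD3-negative blasts. The source of that problem was removed, and local injection remains appropriate.

Continue weight and health checks, with monthly staining for human CD45, CD3, CD33, CD34 and CD14. Harvest near week 30, or sooner at a humane endpoint, and examine each ossicle apart from mouse marrow. Call engraftment at 1% or more human CD45-positive cells bearing CD33, CD34 or CD14, then confirm patient mutations in sorted blasts. Some samples fail by any route.

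Published experience is small and varies between laboratories, so use the CD3 stain to verify that your own preparation stays free of T-cell growth.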